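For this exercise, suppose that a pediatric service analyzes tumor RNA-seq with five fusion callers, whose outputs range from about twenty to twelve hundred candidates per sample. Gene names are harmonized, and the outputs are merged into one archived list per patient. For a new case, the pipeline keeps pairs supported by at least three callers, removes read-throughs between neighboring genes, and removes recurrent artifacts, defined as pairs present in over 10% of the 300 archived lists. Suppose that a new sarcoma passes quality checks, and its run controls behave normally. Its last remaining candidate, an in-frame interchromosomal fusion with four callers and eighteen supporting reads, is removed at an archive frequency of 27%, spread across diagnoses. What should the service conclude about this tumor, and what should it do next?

A fusion present in 27% of patients across unrelated diagnoses would almost certainly be an artifact or a normal variant. The issue is whether the archive figure means that this fusion was present in those patients.

Sample failure is an unlikely explanation for the empty result, given the quality checks and controls. Read-through cannot explain a candidate joining different chromosomes. Misalignment between similar sequences remains possible, because four callers examining the same reads can share a mistake. If that mistake is routine, however, several callers should also agree on it in the archived cases.

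The filter never checks this. A new candidate needs three callers, whereas each archived list merges all outputs, so one caller is enough to count against a pair. Those lists will be dominated by the caller producing up to twelve hundred candidates. The 81 matching patients could each represent a stray read or two reported by that program. Matching by gene pair also discards breakpoints, allowing unrelated junctions to count as the same event.

A true driver could be removed this way, particularly if its partners are abundant or repetitive enough to attract weak false calls. The spread across diagnoses argues against an archive full of one real tumor driver, but is equally expected from a noisy caller and from a shared artifact. It cannot settle whether these eighteen reads are real.

Recounting can separate the explanations. If the pair commonly reaches three callers in unrelated tumors, its removal is justified. If the frequency collapses, or the strong calls cluster in similar sarcomas, this case stands apart from the background.

The mismatch in evidence standards is clear, although the fusion's authenticity is still uncertain. The service should treat the tumor as having an unresolved candidate and withhold a fusion-negative report. It should recompute the archive frequency under the same three-caller rule, rerunning callers if their identities were lost in merging. Unless the pair remains widespread at that standard, it should be reinstated and its junction confirmed by RT-PCR and sequencing before clinical reporting.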